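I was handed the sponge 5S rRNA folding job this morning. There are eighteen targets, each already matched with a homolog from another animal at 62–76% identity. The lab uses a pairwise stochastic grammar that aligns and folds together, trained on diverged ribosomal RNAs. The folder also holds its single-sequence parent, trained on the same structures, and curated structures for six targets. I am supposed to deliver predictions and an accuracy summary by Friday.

Sequence pairs like these come from lineages that have accumulated substitutions while keeping a common fold. Some positions stay put, some drift, and paired positions often change together. That mixture is what the grammar learned from.

When would I have reason to distrust it? If a target were matched with an identical sequence, every loop would look conserved. A model that associates conservation with pairing could then add false pairs, leaving sensitivity where it was and pulling down positive predictive value. That explanation is plausible rather than proven, but the situation it describes requires inputs with essentially no differences. Mine are 62–76% identical, so roughly a quarter to two fifths of their positions differ. They all sit within the 55–80% range where a partner is expected to help. The ordinary pairwise workflow is the right one.

I will start by loading each target with its assigned homolog, keeping the existing parameters. I see no reason to search for replacements.

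Next I will run the joint alignment and folding, take the most probable parse, and extract the base pairs belonging to the sponge sequence.

For the six curated targets, I will count how many predicted pairs appear in the reference, leaving the partner's structure out of the scoring. Dividing that count by the number of reference pairs gives sensitivity, and dividing it by the number of predicted pairs gives positive predictive value. Each gets its own column.

I will also fold those six with the parent grammar, as the routine baseline for the summary. I expect the homologs to improve both columns, and if they do, I can read that straightforwardly as the benefit of comparative information.

Then I will hand over all eighteen pairwise predictions, listing each partner and its identity, and noting that the accuracy figures rest on just six structures.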